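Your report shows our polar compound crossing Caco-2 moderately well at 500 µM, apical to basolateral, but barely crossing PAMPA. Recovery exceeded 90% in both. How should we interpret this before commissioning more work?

The compound probably crosses by a route that PAMPA lacks, either between the cells or on an uptake transporter. PAMPA measures only diffusion through lipid, so the results are compatible, and the high recovery makes major binding or degradation unlikely.

For a small polar molecule, particularly a neutral or positively charged one below roughly 300 Da, passage between cells is plausible. A transporter becomes the better bet if it resembles a nutrient or clearly outruns the paracellular marker. One concentration in one direction cannot distinguish them. First check the existing TEER and marker data, since 500 µM could also have loosened the monolayer.

We would commission one Caco-2 follow-up at about 10, 100, 500 and 2,000 µM, solubility permitting, with an integrity marker throughout and both directions at the lowest concentration. Permeability that falls with concentration suggests saturable uptake, which a targeted inhibitor can confirm. Constant, symmetrical permeability suggests the paracellular route. Rising permeability suggests saturated efflux or, if the marker rises too, barrier damage.

Don't reject the compound on PAMPA or predict human absorption from this single value. Caco-2 often underestimates paracellular absorption, while transporter uptake can make absorption dose dependent. If the follow-up is inconclusive, intestinal tissue in Ussing chambers is the next step.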